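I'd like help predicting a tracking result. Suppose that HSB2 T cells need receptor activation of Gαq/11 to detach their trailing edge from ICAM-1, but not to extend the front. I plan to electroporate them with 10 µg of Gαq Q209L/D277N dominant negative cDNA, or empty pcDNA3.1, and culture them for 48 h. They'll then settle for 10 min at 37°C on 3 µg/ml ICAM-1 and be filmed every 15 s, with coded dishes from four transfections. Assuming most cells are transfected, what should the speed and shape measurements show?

If this gave a misleading answer despite good controls, I would first suspect the extra protein, since empty pcDNA3.1 matches the DNA and electroporation but expresses no Gα. Surplus Gα could bind Gβγ or disturb other signalling. To change the prediction, though, that would have to suppress protrusion or cancel the detachment defect. This mutant is expected to remain largely nucleotide-free in cells and tie up its receptors, so blocking receptor activation of Gαq/11 should dominate. General toxicity would also tend to give rounded, inactive cells, which I could distinguish from cells with active fronts. Wild-type Gαq would strengthen the attribution, but I don't expect it to alter the result.

I also wonder whether tracking could hide the defect, because a tethered cell's centroid still moves as its front extends and retracts. That would inflate path speed somewhat, but net displacement and rear position would remain informative.

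I therefore expect the dominant negative cells to move more slowly and cover less ground than the vector controls. They should still polarise and extend lamellipodia, but become elongated, with long tails anchored to ICAM-1, greater length-to-width ratios and delayed rear retraction. Any untransfected minority should move normally and modestly dilute the difference.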